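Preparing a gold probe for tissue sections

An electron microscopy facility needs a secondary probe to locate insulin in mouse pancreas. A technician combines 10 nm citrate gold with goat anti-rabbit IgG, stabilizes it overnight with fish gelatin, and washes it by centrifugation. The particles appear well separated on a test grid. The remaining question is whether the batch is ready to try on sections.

Simple adsorption is the standard preparation, and its weakness is that competing thiols may dislodge the protein. Overnight exposure to excess PEG-thiol, followed by washing, can leave none detectable, even from a sparse coat applied beforehand. A sulfur-ended PEG linker saves roughly half the input. Because laboratories disagree on this loss, thiol users should measure retention themselves.

Here the stabilizer is gelatin, so that competition is absent and adsorption is appropriate. Proceed with a dilution series on sections, include a control lacking primary antibody, and select the dilution giving clear granule labeling with little background.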